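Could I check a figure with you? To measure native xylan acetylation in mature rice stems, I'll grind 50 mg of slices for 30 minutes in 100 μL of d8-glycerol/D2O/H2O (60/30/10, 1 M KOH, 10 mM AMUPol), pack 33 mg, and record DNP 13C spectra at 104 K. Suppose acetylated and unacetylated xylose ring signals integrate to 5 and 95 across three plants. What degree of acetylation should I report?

Your integrals give 5% acetylated xylose residues in the rotor, but whether that represents the native wall depends on what the solvent does during grinding. Glycerol, water and AMUPol leave acetyl esters essentially intact. The 1 M KOH, however, saponifies them within minutes once it reaches them.

There is enough base to do this almost completely. At roughly 2% acetyl by mass, 50 mg of dry stem contains around 20 to 25 μmol of acetyl esters, while you add 100 μmol of hydroxide. Even allowing for other esters and acidic groups, thirty minutes of grinding should remove most of the acetylation before freezing. All three plants would agree because they received the same treatment. The released acetate stays in the sample, so a carboxylate signal near 182 ppm, with loss of the ester signal near 173 ppm, would confirm this.

You shouldn't report a native degree of acetylation from these data. The 5% is only what survived alkali, probably far below the starting value, and it can't be corrected back. Prepare fresh stems in the same AMUPol mixture without KOH, near neutral pH, and cross-check by measuring the acetate released on saponifying a separate wall sample.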